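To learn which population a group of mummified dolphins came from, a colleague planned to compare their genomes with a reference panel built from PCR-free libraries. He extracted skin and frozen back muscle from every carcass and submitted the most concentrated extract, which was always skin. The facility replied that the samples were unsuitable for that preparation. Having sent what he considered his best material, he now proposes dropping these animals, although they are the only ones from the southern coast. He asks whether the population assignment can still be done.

Rejections like this can arise when extracts are picked by concentration, which says almost nothing about fragment length. The skin of a mummified dolphin releases plenty of DNA, but sunlight and weather have probably broken much of it. The weaker muscle extracts may be the more intact ones, so he risks losing the whole southern coast without having tried his best material.

He should ask whether integrity caused the rejection, then run skin and muscle extracts together by automated electrophoresis. That check matters because muscle does not come out ahead in every lab. If it does here, he should make several extractions per animal from deep muscle held at −20 °C without ethanol, then pool and concentrate the good ones. This ought to make up the required mass, but he must measure it. A shallow sequencing run should follow, since long fragments may be microbial and only dolphin reads will help assign a population.

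Animals that qualify can proceed to PCR-free libraries and comparison with the panel. For the rest, he should discuss degraded-input libraries before excluding any.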